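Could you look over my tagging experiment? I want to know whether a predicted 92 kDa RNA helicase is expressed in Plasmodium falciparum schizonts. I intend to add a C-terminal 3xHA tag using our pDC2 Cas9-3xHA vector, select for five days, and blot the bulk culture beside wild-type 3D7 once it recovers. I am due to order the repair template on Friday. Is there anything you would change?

Change the tag before you order. Your Cas9 also carries HA, and recovered parasites can keep making it after the drug is withdrawn. In schizonts it gives one anti-HA band around 168 kDa and another around 95 kDa, almost where you expect the helicase. Since 3D7 has neither, you could get a convincing blot with no helicase expression at all.

First, read the vector map and note every epitope on Cas9. Next, choose one it lacks, such as V5 if the map allows, and put that in the repair template. Confirm integration by PCR and probe for the new tag. With that design, 3D7 is all the negative control you need.

If other experiments commit you to HA, use an untagged Cas9 instead. Keeping HA on both would mean adding a line that expresses the same Cas9 with no other HA protein, verifying its 168 kDa band, and accepting only bands missing from it and from 3D7. Even then, 92 and 95 kDa might overlap.

As nothing has been built yet, order the template with the different tag.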